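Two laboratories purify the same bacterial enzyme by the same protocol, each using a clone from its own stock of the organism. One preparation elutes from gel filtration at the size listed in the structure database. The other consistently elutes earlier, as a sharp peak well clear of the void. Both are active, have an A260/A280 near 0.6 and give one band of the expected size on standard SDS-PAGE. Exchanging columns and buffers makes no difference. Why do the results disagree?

Most likely the two clones encode slightly different proteins that assemble differently. Stocks can differ by strain or mutation, and one substitution can change the oligomeric state without affecting activity or SDS-PAGE. The sharp peak and low A260/A280 argue against aggregation and bound nucleic acid.

1. Sequence both complete inserts, including tags and stop codons, and compare them with the database construct. Intact mass spectrometry will reveal any processing differences.
2. Run a nonreducing gel, since an extra cysteine could link subunits into dimers that build a larger assembly, and standard gels would hide that. If so, repeat gel filtration with 5 mM DTT, or mutate the cysteine.
3. Use SEC-MALS to distinguish a larger oligomer from a more extended shape. Measure both preparations at several matched concentrations, since assemblies can dissociate on dilution and even an elution size matching the database can be wrong.

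If the sequences match, swap plasmids and purify side by side to expose host or handling differences. Both laboratories may be right about their own enzyme.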